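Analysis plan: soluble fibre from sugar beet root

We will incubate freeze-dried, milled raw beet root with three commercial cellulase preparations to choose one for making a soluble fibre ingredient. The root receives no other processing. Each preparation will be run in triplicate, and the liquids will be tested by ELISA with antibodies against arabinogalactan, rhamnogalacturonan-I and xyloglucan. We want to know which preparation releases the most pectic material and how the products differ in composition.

The main samples will not be heat-stopped. In un-pretreated biomass, even 5 minutes at 95 °C can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably because these glycans are attached to proteins that precipitate. Heating all tubes alike would conceal the loss, and removing the solids first is unlikely to prevent it. The evidence is limited and comes from grasses in buffer containing albumin, so we will check beet in our own buffer.

1. We will include enzyme-only blanks and triplicate no-enzyme beet controls. An extra set of beet controls will receive 5 minutes at 95 °C before clarification.
2. Digests will end with 5 minutes on ice, followed by centrifugation at 4,000 × g for 15 minutes at 4 °C.
3. Cold supernatants will pass through low-binding 0.2 µm filters. Single-use aliquots will be snap-frozen, held at −80 °C and lyophilized if too dilute.
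4. Total sugar will be measured in a spare aliquot. The others will thaw on ice immediately before coating.
5. Release will be compared at a common dilution. Composition will be compared by drying 300 ng of glucose equivalents per well, as 50 µL at 6 µg/mL.
6. Because chilled enzymes can resume work as plates dry, we will supplement clarified control liquid with a little soluble xyloglucan and coat it with and without each freshly added preparation. If enzyme lowers the signal, xyloglucan will be read from heat-inactivated aliquots, while pectins and arabinogalactans will be read from unheated ones.
7. A reducing-sugar assay will confirm hydrolysis, since short fragments do not bind to plates.

Preparations will be ranked on unheated pectic signals relative to the blanks and no-enzyme controls. Routine heating will be accepted only for antibody groups whose heated and unheated controls agree within replicate variation.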